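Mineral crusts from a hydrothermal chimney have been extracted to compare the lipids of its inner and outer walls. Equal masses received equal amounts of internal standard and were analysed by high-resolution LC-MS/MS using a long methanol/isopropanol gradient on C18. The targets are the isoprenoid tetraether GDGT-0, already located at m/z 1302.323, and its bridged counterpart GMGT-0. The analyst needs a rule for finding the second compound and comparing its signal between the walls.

The rule follows from mass, retention and fragmentation. Forming a bridge removes two hydrogen atoms, so the target ion lies at 1302.323 − 2.016 = 1300.307. Forming a ring removes the same amount, so GDGT-1 will share that trace.

Retention must come from the known behaviour of the lipid family, since a bridge does not always shorten it. With branched tetraethers on C18, an early search can fail because brGMGT-1a is expected as two peaks within the minute after brGDGT-1a. The chimney targets are isoprenoid, however, and for these the bridged form elutes a few minutes earlier. The conventional window is therefore appropriate. Extract 1300.307 at about 3 ppm and look shortly ahead of GDGT-0.

Next, linked chains cannot readily depart separately during fragmentation. Accept the candidate whose spectrum shows suppressed loss of a whole chain, which distinguishes it from GDGT-1.

Finally, because sample masses and spikes are equal, the comparison value is the summed GMGT-0 adduct area divided by the internal standard area. Compare that value directly between the inner and outer walls.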